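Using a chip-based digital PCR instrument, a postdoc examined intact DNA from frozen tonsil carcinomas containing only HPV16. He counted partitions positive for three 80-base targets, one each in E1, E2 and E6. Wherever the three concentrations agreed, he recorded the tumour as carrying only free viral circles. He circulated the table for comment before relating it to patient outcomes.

His E1 and E2 targets inspect just 160 bases of roughly six kilobases where the circle may open. However precise the counting, breaks elsewhere leave both signals unchanged. Those rows should read "no disruption detected at the tested sites".

He should span E1 through L1, late genes included, with five adjoining 1–2 kb amplicons and divide each count by a length-matched E6/E7 reference. Any ratio below the range of intact controls suggests integration. Such long products may amplify poorly on his chip, so he must verify them there or use qPCR.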